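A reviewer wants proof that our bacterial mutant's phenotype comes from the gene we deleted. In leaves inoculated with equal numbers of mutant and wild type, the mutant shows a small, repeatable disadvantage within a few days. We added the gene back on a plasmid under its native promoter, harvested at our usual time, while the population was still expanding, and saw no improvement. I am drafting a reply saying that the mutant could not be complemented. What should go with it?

Hold that reply until you have sampled deep into the plateau. Even with a native promoter, a plasmid can appear ineffective during expansion, help little as growth slows, and later bring the mutant level with wild type. The reason is untested and examples are few, so let a time course decide your case.

Use a wild-type growth curve to place a harvest in each of those three stages, naming the latest as primary in advance. Inoculate enough plants for three experiments with triplicates throughout. Run the mutant and complemented strain in separate 1:1 competitions with wild type, and collect both every time, since the original disadvantage must persist for rescue to mean anything. Address worries about older samples by measuring plasmid retention and including empty vector.

Your competitive index is the recovered test-to-wild-type ratio divided by the starting ratio. Analyze its logarithm and show the reviewer confidence intervals. Full rescue is supported when the complemented index significantly exceeds the mutant's and is indistinguishable from 1. An intermediate value indicates partial rescue.

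If the final harvest is also negative, test whether the construct burdens wild type, then try a single chromosomal copy.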